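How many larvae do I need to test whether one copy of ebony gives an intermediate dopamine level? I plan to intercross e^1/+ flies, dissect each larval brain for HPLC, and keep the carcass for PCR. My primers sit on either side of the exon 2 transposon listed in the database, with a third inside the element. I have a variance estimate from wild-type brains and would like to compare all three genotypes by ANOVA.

Fix the genotype labels before calculating power. Homozygous e^1 can yield a wild-type-sized product across that site, so your mutants would probably land in the other groups, whatever the sample size. Labs' results are mixed, so test your dark adults with the flanking pair first. If that band appears, switch to e^11, which lacks detectable Ebony protein despite elevated mRNA. Locate its roughly 500 bp deletion, flank it, and confirm that known heterozygotes show both bands. Then calculate the number needed per group and collect about four times that many larvae.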